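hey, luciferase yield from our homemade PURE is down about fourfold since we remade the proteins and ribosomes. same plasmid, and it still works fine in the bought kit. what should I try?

I'd suspect the new ribosomes first, either fewer active ones or a shifted magnesium optimum. The quickest test is to cross new ribosomes and new proteins with old stocks, or with kit components if the ribosomes come separately. Run all four combinations with the same energy mix.

- If the loss follows the ribosomes, recheck A260 (one unit is about 23 pmol of 70S) and titrate from 1 to 3 µM. Degraded rRNA on a gel means a fresh prep.
- If both new preps look somewhat weak, suspect buffer carryover. Scan magnesium acetate in 2 mM steps around your usual level, and dialyse out any excess salt, imidazole or glycerol.
- If it follows the proteins, try doubling EF-Tu, then spike in T7 polymerase, initiation factors, the other elongation factors, synthetases and release factors as separate groups, ideally from old stocks. Split whichever group rescues. Rescue by luciferase mRNA points to transcription.
- If even the old components do badly, remake the energy mix and use fresh tRNA.

With nothing to swap, start with the magnesium and ribosome titrations. Run GFP alongside too: if it's normal, luciferase folding or completion is the likelier problem, since cleaner preps can lose helpful chaperones. Try 30 °C or add DnaK, DnaJ and GrpE before remaking anything.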